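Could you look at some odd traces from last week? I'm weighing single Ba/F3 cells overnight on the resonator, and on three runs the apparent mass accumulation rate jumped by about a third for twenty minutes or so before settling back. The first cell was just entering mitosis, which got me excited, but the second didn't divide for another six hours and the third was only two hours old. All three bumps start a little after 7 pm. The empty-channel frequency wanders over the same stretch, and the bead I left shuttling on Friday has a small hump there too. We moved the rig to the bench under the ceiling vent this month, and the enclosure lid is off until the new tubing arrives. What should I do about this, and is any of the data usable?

This is almost certainly a temperature artefact, probably from the ventilation switching to its evening setting. The bumps follow the clock, and the bead and empty channel show them too.

- Refit the lid or improvise a foam cover, and deflect the vent or move the rig.
- Log temperature beside the chip during an overnight bead run, and ask facilities what changes at 7 pm. If the hump persists at steady temperature, check pressure and equipment on timers.
- Keep data where the baseline is stable and growth returns to trend. Mask the disturbance in every run, using the empty-channel signal to set the limits. Avoid subtracting the bead trace, since beads and cells respond differently to fluid density.

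The first cell's bump can't support a mitotic effect, so repeat that once the bead runs flat.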